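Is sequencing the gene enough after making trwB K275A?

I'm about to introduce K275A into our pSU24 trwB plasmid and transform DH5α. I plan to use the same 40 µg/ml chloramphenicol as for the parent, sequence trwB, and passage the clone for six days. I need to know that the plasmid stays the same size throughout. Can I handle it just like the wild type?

No. Switch to 10 µg/ml chloramphenicol, starting with the plates for the mutagenesis transformation and continuing through every passage.

The parent is stable at 40 µg/ml, but the K275A version can gain a 1.3 kb copy of the host's IS10 upstream of cat. Your trwB reads would look fine because the addition is in the backbone. The antibiotic pressure causes the bigger plasmid to accumulate, and even 25 µg/ml allows insertion. At 10 µg/ml, a susceptible plasmid can last about a week of daily transfers unchanged.

You should still check it. Digest minipreps from several colonies beside the parent DNA, separating vector from insert, and freeze a correct mutant whose bands match. Repeat that digest on day six. If the vector fragment has grown, sequence upstream of cat to confirm IS10, and try restarting from your unaffected stock at the low dose before anything else.

Pour the 10 µg/ml plates before you set up the mutagenesis.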